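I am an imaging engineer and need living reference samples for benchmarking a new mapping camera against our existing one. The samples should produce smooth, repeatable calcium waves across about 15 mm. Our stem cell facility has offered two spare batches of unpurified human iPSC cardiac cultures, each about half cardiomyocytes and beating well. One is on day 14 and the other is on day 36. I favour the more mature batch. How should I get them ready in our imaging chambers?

Take the younger batch and move it into your Matrigel-coated chambers by day 18. Wait at least 10 days before imaging, and if you want more mature cells, simply leave them there longer. Mixed cultures taken apart after roughly day 20 often regrow as poorly coupled clumps, however well they were beating beforehand. Their ragged waves would make a poor reference and could look like camera faults. That cutoff is approximate and may vary by line, so first verify smooth propagation at 60 and 100 bpm with your existing camera.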